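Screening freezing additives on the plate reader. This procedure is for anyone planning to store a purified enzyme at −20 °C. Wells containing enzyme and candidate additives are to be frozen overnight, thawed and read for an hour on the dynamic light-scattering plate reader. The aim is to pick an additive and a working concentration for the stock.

1. Prepare additive-free wells and dose series, keeping never-frozen duplicates as references. Take sugars, polyols and hydroxypropyl-β-cyclodextrin (HPCD) from well below 1 mM to tens or hundreds of millimolar. Keep polysorbate 80 low. Submillimolar polysorbate or HPCD helps some proteins, but others need far more HPCD.
2. Inspect radii from the first read. A stationary population near a micron means aggregates have already formed, so a flat trace can conceal near-total loss.
3. Centrifuge every sample, including those with flat traces, because recovery is unknown until measured.
4. Read supernatant absorbance at 280 nm (A) and the duplicate's absorbance (A₀). The precipitated fraction is 1 − A/A₀.
5. Rank wells by that fraction, since scattering can suggest too low a dose. Glutamate dehydrogenase in phosphate gives a flat trace with 1 mM HPCD but needs 75 mM, which is reason to check your own enzyme.
6. Adopt the lowest dose that prevents precipitation, and confirm size and activity, because soluble protein may still be damaged.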